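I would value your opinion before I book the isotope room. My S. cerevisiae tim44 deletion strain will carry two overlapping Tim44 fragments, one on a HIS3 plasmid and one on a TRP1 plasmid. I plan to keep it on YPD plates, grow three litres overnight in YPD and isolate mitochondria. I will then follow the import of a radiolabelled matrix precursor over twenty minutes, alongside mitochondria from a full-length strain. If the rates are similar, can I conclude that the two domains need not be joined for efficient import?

Not with those cultures. In yeast living on overlapping Tim44 halves, full-length protein can reappear after one night in nonselective medium. It is tempting to think that an essential function keeps both plasmids in place, but an intact copy meets that requirement too. Your mitochondria could import well because some contain ordinary Tim44, making the split look more capable than it is.

Here is the plan I would follow.

1. Streak from the frozen stock onto synthetic glucose plates lacking histidine and tryptophan. Verify several colonies by immunoblot, and do not use cells propagated on YPD.

2. Keep both selections in the starter and every later culture, especially the three-litre expansion. Allow extra time, because the split strain grows more slowly than the full-length strain.

3. Grow at 30°C and harvest in log phase. Mitochondria from cells grown this way in selective glucose medium show no detectable full-length protein. Selection is a likely reason, though medium richness, growth phase and sampling may contribute, so copy the conditions together.

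4. Give the full-length strain the same markers, using an empty vector where needed, and grow it identically. The comparison will then be free of differences in medium.

5. Immunoblot an aliquot of every mitochondrial preparation beside the full-length control. Use antibodies that recognise both fragments and intact Tim44. This detects the intact protein regardless of how it arrived.

6. Discard any split preparation with a full-length band and restart from a verified colony. Repeat the verification after long passage, even under selection.

7. Run the import time course on equal amounts of mitochondrial protein from independent preparations, and compare rates over the linear range.

If preparations showing both fragments and no intact protein match the control, conclude that the separated halves support efficient import of this precursor under your conditions. Book the isotope room for after the blots.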